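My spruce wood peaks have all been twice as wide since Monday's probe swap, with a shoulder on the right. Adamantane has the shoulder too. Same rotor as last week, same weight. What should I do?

Reload the shims for the probe that is now installed, then touch them up on adamantane. The same shoulder on both samples points to an uneven field, most likely because the previous probe's shims are still loaded. Your spruce shouldn't need repacking.

Save the current settings, load the last good shim file for this probe and record adamantane again. If the shoulder disappears, you have your answer. If it stays, stop spinning and check that the probe is fully seated, at its usual height and facing the usual way, since saved shims only work in the original position.

If it still needs shimming, spin adamantane at about 10 kHz, tune and match both channels, and turn off line broadening. Acquire for a few hundred milliseconds using only low-power decoupling, because high power for that long can damage the probe. Adjust Z or the transverse shim in the plane of the rotor's tilt (X or Y), then the corresponding XZ or YZ and X²−Y², and repeat. A one-sided shoulder usually needs those second-order terms. Aim for symmetric lines matching your earlier width, typically under about 5 to 10 Hz.

Once that is right, set the magic angle on KBr by maximising the spinning sidebands, and recheck adamantane if you moved it much. Recalibrate the proton pulse, CP match and decoupling too, as power settings don't transfer between probes. Adamantane is forgiving of both angle errors and weak decoupling, so these are the suspects if it becomes sharp while the spruce stays broad. Glycine separates them, with a broad carbonyl indicating the angle and a broad methylene indicating decoupling.

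If the shoulder won't shim out, send the facility manager your before and after adamantane spectra, ask for the shim supply and probe to be checked, and use the previous probe if available.

Finally, reference the left adamantane peak to 38.48 ppm, save the shims with the probe name and date, and rerun the spruce spectra recorded since Monday.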